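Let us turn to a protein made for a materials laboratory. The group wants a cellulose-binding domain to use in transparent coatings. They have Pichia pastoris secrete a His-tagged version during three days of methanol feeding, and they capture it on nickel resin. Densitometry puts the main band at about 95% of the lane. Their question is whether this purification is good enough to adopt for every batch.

That percentage describes only what the gel stains. Pichia, especially on methanol, can leave a yellow pigment stuck to the protein itself. You might reach for more salt, more imidazole or some Triton X-100, but expect the color to stay.

So scan the eluate against its buffer. If you see no broad hump around 400 nm, carry on. If you see one, try the zwitterionic detergent LDAO, lauryldimethylamine N-oxide, while the resin holds your protein.

Dialyze the medium into PBS and load your Ni-NTA. Make everything else in 20 mM Tris, 150 mM NaCl, pH 8.0. Start with twenty column volumes of 20 mM imidazole. Now comes the part to remember: twenty volumes of 1% LDAO to release the pigment, then thirty of plain buffer to clear the LDAO. Elute with 300 mM imidazole.

This works for certain nanobodies, but a cellulose-binding domain is untested territory. Purify small portions both ways and match their concentrations. You want no detectable absorbance from 350 to 500 nm, unchanged cellulose binding, and no product band in the detergent wash.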